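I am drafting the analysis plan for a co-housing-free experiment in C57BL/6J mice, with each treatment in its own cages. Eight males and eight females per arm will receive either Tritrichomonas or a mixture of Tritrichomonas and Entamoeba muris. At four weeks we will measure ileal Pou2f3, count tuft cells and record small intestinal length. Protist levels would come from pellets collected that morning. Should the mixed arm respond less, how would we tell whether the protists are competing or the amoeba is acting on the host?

Add cecal contents to your harvest. Under these conditions the amoeba reduces cecal Tritrichomonas and ileal Pou2f3, while pellet copies stay up. Pellets alone would steer you toward a host effect by hiding the difference in burden.

Three explanations deserve consideration. The front-runner is that fewer Tritrichomonas provide less stimulus. Behind it are the possibilities that cecal burden merely signals reduced succinate delivery in the ileum, and that the amoeba partly restrains tuft cells.

Measure Tritrichomonas 18S copies in each cecal sample against an amplicon standard curve. Cecal succinate is no shortcut, since it remains high despite the weaker response, and ileal qPCR is unreliable in naturally colonized mice.

Plot Pou2f3 against cecal and fecal copies separately, expecting the cecal values to predict around half of its variation or more. Then fit expression against cecal burden, arm and sex. Keep your cell counts and length measurements, analyzed by sex, because cecal burden predicts neither clearly.

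Favor the burden explanation if the arms fall on one line, and pursue an additional mechanism if they separate at comparable cecal burdens.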